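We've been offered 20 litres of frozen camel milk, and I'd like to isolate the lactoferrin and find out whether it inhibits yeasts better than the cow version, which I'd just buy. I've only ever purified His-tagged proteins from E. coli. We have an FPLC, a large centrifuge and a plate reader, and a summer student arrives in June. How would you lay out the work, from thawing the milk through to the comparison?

Use cation exchange, which will feel much like a nickel column with salt replacing imidazole. Pilot 500 ml before June, and budget on roughly 0.1 g per litre, although yields vary widely. Check first that the milk is unheated.

- Thaw at 4 °C, spin at 5,000 g for 30 minutes and remove the fat.
- Acidify to about pH 4.3 to precipitate camel casein, then spin at 10,000 g or more. Adjust the whey to pH 7, spin again and filter at 0.45 µm.
- Load onto SP Sepharose in 20 mM phosphate, pH 7. Wash with 0.2 M NaCl and run a gradient to 1 M. Lactoferrin elutes late, often pink. For larger volumes, batch binding avoids clogging.
- Check for an 80 kDa band and confirm by mass spectrometry, since lactoperoxidase runs similarly. Rerun mixed fractions on a shallower gradient.
- Buy both high-purity and dairy-grade bovine lactoferrin. Largely intact material can be roughly tenfold weaker even after iron removal, possibly because it has fewer antifungal fragments.
- Put the bovine proteins through the same column, keeping some to test as supplied. Strip iron from camel and bovine preparations by dialysis against 0.1 M citric acid, then dialyse into the same low-salt buffer, or you may just be comparing iron saturation. Remeasure protein and iron.
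- Test twofold dilutions from about 5 mg/ml to 5 µg/ml in MOPS-buffered RPMI with 1,000 cells/ml, reading at 24 and 48 hours. Include buffer, fluconazole and added-iron controls.

Have the student compare IC50 values across three independent preparations, against both bovine products. Before attributing a difference to species, compare fragments by SDS-PAGE at 100 µg per lane.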